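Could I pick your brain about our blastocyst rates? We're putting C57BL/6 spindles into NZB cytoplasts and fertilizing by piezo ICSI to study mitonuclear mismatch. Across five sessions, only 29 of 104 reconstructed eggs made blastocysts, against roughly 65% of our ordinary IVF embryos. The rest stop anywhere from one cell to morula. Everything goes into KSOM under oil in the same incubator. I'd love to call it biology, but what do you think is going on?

My bet is mostly procedure, possibly compounded by NZB egg quality. Scattered arrest fits handling damage, and B6 mice carrying NZB mitochondria are viable, so mismatch alone is unlikely to explain 28% against 65%. Your IVF controls largely clear the culture system, but little else.

I'd check these in order:

1. Reconstruction may be damaging the eggs. Run B6 into B6 and NZB into NZB swaps. If both are poor, use batches of ten, shorten cytochalasin exposure, hold 37°C during transfer and allow at most an hour's recovery.
2. ICSI may be contributing, as inbred eggs often tolerate it poorly. Compare ICSI with IVF in intact eggs. If it lags, use minimal piezo pulses and inject at room temperature.
3. NZB cytoplasm may support development poorly. If intact NZB eggs also struggle after IVF, adjust donor age and hormone timing, and use that baseline.

Next session, prioritize NZB into NZB and intact NZB ICSI alongside your experimental group, with the same sperm and alternating order. Score pronuclei at six to eight hours and follow normal zygotes separately, which separates fertilization errors from later arrest.

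If only reconstructed eggs fertilize poorly, transfer may be activating them before ICSI. Try injecting the intact recipient first, then immediately swapping spindles using 2.5 µM cytochalasin B and HVJ-E. This may not help in every lab, so compare both orders within sessions.

I'd start believing biology if mismatched eggs trail both same-strain controls across several sessions. Then add the reciprocal swap and test the spindle by cytoplast interaction. Pinning it on mitochondria needs conplastic donors, since cytoplasts also bring NZB maternal RNAs and proteins.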